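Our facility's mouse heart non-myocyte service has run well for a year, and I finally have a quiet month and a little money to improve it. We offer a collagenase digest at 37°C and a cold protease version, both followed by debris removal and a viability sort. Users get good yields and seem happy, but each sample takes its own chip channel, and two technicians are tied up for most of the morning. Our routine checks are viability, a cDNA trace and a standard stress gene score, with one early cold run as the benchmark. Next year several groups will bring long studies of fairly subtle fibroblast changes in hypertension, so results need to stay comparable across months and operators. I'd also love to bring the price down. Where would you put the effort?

I'd put the month into sample multiplexing, with a shared reference in every run. Pooling cuts channel costs, while the reference reveals drift that one early benchmark can't.

Pilot four hearts per channel with hashtag antibodies, staining before the existing sort and pooling equal live counts. Aim for about 20,000 recovered cells if your chemistry supports it. Titrate the tags and check assignment by cell type, since the usual CD45/MHC I mouse reagents can label fibroblasts weakly. Lipid tags are the fallback. Compare against an untagged portion to check that the extra handling preserves fibroblast states.

For the long studies, also price probe-based fixed profiling, such as 10x Flex. It's better when mice arrive months apart, because you can bank samples and run balanced batches, though transgenes need custom probes. Keep each study on one chemistry and one digest, with controls and hypertensive mice in every pool.

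Make the reference from one large pooled prep, frozen or fixed in single-use aliquots. It won't test digestion, so have both technicians process halves of the same minced tissue now and quarterly, and reserve one enzyme lot. Track fibroblast yield per milligram, subtype proportions and fibroblast-specific stress scores.

Your cold benchmark may hide artefacts, since cold digestion can still induce heat shock and cold-specific genes. The extent in heart is uncertain, so check replicates of both digests against immediately homogenised tissue, allowing for cell composition. If key genes remain ambiguous, 4-thiouridine during digestion marks new transcripts, with unlabelled and in vivo labelled controls for background and normal turnover.

With any time left, test dropping debris removal on split samples. If sort time and ambient RNA hold steady, that shortens the morning for free.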